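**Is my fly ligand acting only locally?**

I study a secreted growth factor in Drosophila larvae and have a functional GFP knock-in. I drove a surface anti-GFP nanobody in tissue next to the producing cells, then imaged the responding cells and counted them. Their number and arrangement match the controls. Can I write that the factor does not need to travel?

**Best answer**

Not yet, because you have not shown capture. A nanobody that traps one GFP-tagged ligand can miss another, as happens with the worm FGF EGL-17. Check whether GFP accumulates on the trapping tissue. If it does not, express the receptor isoform that binds your factor there instead, and image again. Then confirm reduced ligand in responding cells matched for stage and distance from the source. Expect incomplete depletion, which may leave many cells normal. This alternative is established for EGL-17, so validate it in flies and inspect the tissue for unwanted receptor signalling.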